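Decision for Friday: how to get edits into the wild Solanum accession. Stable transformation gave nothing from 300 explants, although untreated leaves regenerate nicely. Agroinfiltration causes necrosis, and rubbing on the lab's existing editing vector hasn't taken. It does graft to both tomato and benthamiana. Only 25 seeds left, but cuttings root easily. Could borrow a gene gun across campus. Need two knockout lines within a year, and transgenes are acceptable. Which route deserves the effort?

I'd graft the accession with benthamiana, inoculate the benthamiana with your editing vector, and regenerate from the accession's leaves. That uses the two things that work, grafting and regeneration. It assumes your vector spreads systemically and carries Cas9 as well as the guide, so confirm that before Friday. A guide-only vector won't edit this accession.

1. Multiply cuttings from a few plants and save the remaining seed. Sequence the target in those plants, and get the usual containment approval for the new host.
2. Make 15 to 20 grafts, half with the accession as rootstock, keeping some leaves and buds for side shoots, and half with it as scion. Eggplant mottled dwarf virus vectors tend to edit tobacco better as the rootstock, probably through fuller infection, but your Solanum or vector may differ. Inoculate once the grafts have healed, in about two weeks. Include ungrafted benthamiana as an inoculum control, and try tomato partners only if the vector infects them well.
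3. Three to five weeks later, test the accession's new leaves for vector and indels, and continue with the orientation that edits better. Failed rub inoculation may only reflect poor entry, but true resistance could block grafts too.
4. Regenerate from the best leaves without selection, genotype 50 to 100 shoots, and keep independent biallelic mutants. Lean toward 100, since regeneration may favor uninfected, unedited cells. Check self-compatibility early, since many wild Solanum won't self.

Set a cutoff at month three. If the benthamiana is infected but the accession shows no useful editing in either orientation, switch to the gene gun, bombarding leaf explants with a Cas9, guide and marker plasmid. Start there if your vector is guide-only. Run a kill curve now, because excessive selection could also explain the 300 failed explants, although the necrosis points toward Agrobacterium sensitivity.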